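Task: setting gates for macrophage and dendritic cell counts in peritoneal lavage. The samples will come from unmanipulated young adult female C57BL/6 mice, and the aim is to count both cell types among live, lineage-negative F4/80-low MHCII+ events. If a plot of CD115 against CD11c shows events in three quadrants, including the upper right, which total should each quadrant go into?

The CD115+ CD11c+ quadrant holds a mixture of monocyte-derived macrophages and probable dendritic cells. Assigning it wholesale risks distorting both totals, and CD64 will not divide it. After surface staining, fix and permeabilize the cells, stain for RELMα, and set positivity against a fluorescence-minus-one control. Score CD115+ CD11c− cells as macrophages and CD115− CD11c+ cells as dendritic cells. Within the double-positive quadrant, add RELMα+ cells to the macrophages. Since a negative stain does not prove lineage, list the RELMα− cells on their own line as probable dendritic cells.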